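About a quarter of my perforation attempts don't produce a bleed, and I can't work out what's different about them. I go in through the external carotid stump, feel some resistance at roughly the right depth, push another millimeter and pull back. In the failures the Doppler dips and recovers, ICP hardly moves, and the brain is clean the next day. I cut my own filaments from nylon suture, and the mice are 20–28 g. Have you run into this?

That pattern is common, and my best bet is that the filament reaches the intracranial ICA and briefly cuts MCA flow without puncturing. The Doppler dip suggests you're intracranial, while the flat ICP and clean brain say the wall held.

The likely causes, in order, are these:

- The push is too short. Nylon bows and the artery stretches, so a millimeter at your forceps may barely move the tip. Advance about 2 to 3 mm past first resistance, stopping as soon as ICP jumps. Use depth only as a guide, since it varies across 20 to 28 g mice.
- The filaments vary. A soft, curved or rounded one can buckle or slide along the ACA. Use 5-0 cut to about 20 mm with a fresh blade, check each tip under the microscope, and use a new one per mouse. Nylon softens when wet, so don't leave it soaking in saline.
- The resistance comes from the approach. A tight stump tie or a kink at the carotid bifurcation absorbs your push. Ease the tie, draw the stump caudally into line with the ICA, and grip the filament close to its entry.

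To tell them apart, mark the filament 10 mm from the tip and watch it during the push. If the shaft bows and the mark stays put, suspect friction or a soft filament. If it advances smoothly for several millimeters without an ICP rise, it is probably sliding up the ACA. An early stop with no Doppler dip suggests the pterygopalatine artery.

Let ICP be your endpoint. If it hasn't risen sharply, pull back until flow recovers and try once more, slightly deeper. Log attempts, weight, depth and occlusion time, and set exclusion criteria beforehand. Don't reuse failures as shams.

If you still miss more than about one in ten, try 5-0 Prolene and narrow the weight range to 23 to 26 g. You can also advance a filament in a freshly euthanized mouse and open the skull with it in place to see where it goes. The resistance you feel may be the ICA's bend just inside the skull, short of the bifurcation.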